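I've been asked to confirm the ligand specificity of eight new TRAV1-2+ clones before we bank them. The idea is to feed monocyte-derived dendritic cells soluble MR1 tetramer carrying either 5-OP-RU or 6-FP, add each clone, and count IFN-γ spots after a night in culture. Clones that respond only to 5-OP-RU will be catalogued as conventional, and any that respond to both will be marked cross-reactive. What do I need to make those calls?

I should titrate both tetramers on every clone, with our dendritic cells, before assigning any labels. A single high dose could mislead me, because a clone that ignores plate-bound MR1/6-FP can still make IFN-γ when dendritic cells are given that tetramer at high concentration. That has only been seen qualitatively, in one clone, so I can't predict which of mine, if any, will do it. Still, a response to both reagents at the top dose wouldn't establish cross-reactivity.

I'll start at the highest concentration we would consider and dilute the two tetramers side by side, covering each candidate dose. The agonist should be half-maximal somewhere around 0.2 to 1 pM with dendritic cells, so my series must pass through that region. Each clone also gets wells containing dendritic cells and no reagent. With no accepted cutoff to borrow, those wells are my yardstick.

For any clone whose 6-FP counts rise, I'll add plate-bound tetramer, soluble tetramer without dendritic cells, and a different lot. Coating efficiency is unknown, so I can ask whether the plate-bound format stimulates, but I can't line its doses up with the soluble ones.

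I'll also compare anti-MR1 antibody 26.5 with an isotype control. It shifts the agonist curve toward roughly 30-fold higher doses, while its effect on a 6-FP response remains an open question. Soluble MR1 hands 5-OP-RU to the dendritic cell's own MR1, and the antibody binds both, so blocking won't identify the molecule being recognized.

My first move for a raised control will be less of both tetramers, though I can't count on that working. I'll record a clone as 5-OP-RU-specific, with the dose stated, where it responds to the agonist and matched MR1/6-FP sits at background. Any clone without such a dose stays unclassified while I follow it up.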